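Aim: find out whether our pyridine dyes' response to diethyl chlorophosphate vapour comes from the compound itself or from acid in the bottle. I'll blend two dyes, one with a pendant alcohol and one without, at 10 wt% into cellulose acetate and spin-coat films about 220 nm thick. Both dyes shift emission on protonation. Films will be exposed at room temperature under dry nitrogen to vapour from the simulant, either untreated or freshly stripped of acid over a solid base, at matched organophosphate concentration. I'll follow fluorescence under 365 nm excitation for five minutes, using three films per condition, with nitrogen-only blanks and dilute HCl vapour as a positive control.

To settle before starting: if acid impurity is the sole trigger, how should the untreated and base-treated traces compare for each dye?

Both dyes should show an emission shift with untreated vapour, while their base-treated traces should stay essentially level with the nitrogen blanks for the full five minutes. Each untreated response should match that dye's HCl spectrum, although its speed and size will depend on the acid dose.

Protonation needs only the pyridine nitrogen, so the pendant alcohol should make no qualitative difference. Stripping the acid removes the trigger, and dry nitrogen limits fresh hydrolysis. Because the organophosphate concentration is matched, a lost response cannot be blamed on delivering less simulant. A response that survived treatment, especially in the alcohol-bearing dye alone, would instead point to reaction with the compound itself.

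A real nerve agent might react differently, but that has no bearing on this comparison. The question is what triggers the films in diethyl chlorophosphate vapour, and that is the material being tested. If both dyes respond to untreated vapour and HCl but not to stripped vapour, I can attribute the response under these conditions to acid from the bottle.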